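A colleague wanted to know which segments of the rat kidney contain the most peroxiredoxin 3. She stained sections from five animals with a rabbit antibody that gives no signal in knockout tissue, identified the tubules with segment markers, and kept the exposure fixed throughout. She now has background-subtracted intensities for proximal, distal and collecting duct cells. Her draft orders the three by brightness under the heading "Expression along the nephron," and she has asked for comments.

Staining intensity depends on both the amount of protein and how much of it the antibody can reach. Binding partners or fixation could hide an epitope more in one segment than another, and a knockout control cannot reveal that. All five rats could therefore give the same wrong order.

My main request is a co-stain with an antibody from another host, preferably against a different epitope. Titrate both, run each alone to check for competition, and swap fluorophores. Outline cells with the segment markers and measure both background-subtracted means, A and B. For clearly positive cells, calculate d = log2(A/median A) − log2(B/median B), using each field's medians. Compare d between segments, with rats as replicates. A gap of one unit is a twofold disagreement.

Keep the order if both antibodies give it and their disagreement is small beside the segment differences. Otherwise, seek independent evidence, such as mass spectrometry of sorted cells, without averaging the stains. Meanwhile, change the heading to "Labeling intensity," name the antibody, and note that detection may explain the differences.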